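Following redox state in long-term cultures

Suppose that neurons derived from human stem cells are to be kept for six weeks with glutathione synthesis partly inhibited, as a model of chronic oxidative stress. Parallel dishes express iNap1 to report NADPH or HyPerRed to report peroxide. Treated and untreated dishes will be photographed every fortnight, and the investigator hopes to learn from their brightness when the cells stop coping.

Brightness alone cannot answer this question, because a dim cell may have lost its working sensor. In fly neurons, weeks of pentose phosphate pathway knockdown appear to extinguish both reporters while controls fade less. The evidence is anecdotal and does not cover glutathione depletion, so a culture model needs its own pilot.

Carry a few treated, untreated and sensor-free dishes to week six, and image them at one set of exposures. Oxidation should push the reporters in opposite directions, raising HyPerRed and lowering iNap1 excited at 405 nm. A fall in both therefore points toward sensor failure. Next, apply an oxidant and reverse its effect to see whether each reporter still moves. Apply the same checks at every time point to be compared, and keep sister coverslips for a late damage marker that needs no reporter, such as 4-hydroxynonenal staining.

When both conditions are brighter than background and responsive, run the full course. When either fails, report those dishes as unmeasurable, finish live imaging sooner, and assess week six in fixed cells.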